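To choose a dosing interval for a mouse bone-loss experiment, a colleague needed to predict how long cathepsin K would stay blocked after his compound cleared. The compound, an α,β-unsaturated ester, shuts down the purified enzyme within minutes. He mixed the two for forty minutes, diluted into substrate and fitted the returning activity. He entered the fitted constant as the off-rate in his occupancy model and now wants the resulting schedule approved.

This mild Michael acceptor had only forty minutes to react. It could need hours to become irreversible, in which case his off-rate describes an intermediate, and enzyme replacement may govern the duration of effect.

Before approving the schedule, preincubate for 1 and 12 hours, dilute 100-fold into substrate and divide each final rate by that of an equally aged vehicle control. Substantial, unchanged recovery supports his reversible model over that period. If recovery sinks towards zero, provisionally add an inactivation step, check for a stable adduct by mass spectrometry and recalculate the interval.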